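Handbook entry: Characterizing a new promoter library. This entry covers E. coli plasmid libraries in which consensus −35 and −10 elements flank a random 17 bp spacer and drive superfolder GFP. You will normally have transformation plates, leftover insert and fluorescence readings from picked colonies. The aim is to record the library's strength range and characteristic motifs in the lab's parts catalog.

1. Clone short-spacer (15 bp) and promoterless libraries alongside yours, with matched DNA, matched cells and replicates. Most near-optimal variants may never form colonies, even with weak translation, and fluorescence alone hides this.
2. Divide your colony count by each control's, because losses must be measured for each construct. Deficits exceeding replicate variation suggest selection.
3. Sequence several dozen clones per library. Motifs enriched over the controls may aid survival by dampening transcription.
4. If either comparison indicates selection, catalog your maximum as a lower bound, because further picking cannot recover lethal variants.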